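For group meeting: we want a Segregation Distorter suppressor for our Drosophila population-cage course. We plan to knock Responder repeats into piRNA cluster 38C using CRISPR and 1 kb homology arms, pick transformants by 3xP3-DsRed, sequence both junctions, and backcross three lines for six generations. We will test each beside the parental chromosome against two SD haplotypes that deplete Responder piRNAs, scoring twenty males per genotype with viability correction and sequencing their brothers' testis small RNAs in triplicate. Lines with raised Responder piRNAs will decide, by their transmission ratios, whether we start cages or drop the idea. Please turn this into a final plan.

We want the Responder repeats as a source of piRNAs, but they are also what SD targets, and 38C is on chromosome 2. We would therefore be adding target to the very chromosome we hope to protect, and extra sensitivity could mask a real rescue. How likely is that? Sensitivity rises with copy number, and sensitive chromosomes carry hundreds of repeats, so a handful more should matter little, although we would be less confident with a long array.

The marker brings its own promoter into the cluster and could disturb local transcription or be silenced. Would our sequencing catch every such disturbance? It counts piRNAs without showing that they work, so it leaves a gap. Only an experiment could show that the gap matters: with 3xP3-DsRed in the cluster, piRNAs can rise while drive stays unchanged, and suppression can appear once the marker is gone. Support for this is slim and the mechanism is untested, so our marker may be harmless. Comparing the same insertion with and without it would tell us.

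So we will keep the repeat array short and put loxP sites around DsRed in the donor. After using eye fluorescence to follow the six backcrosses, we will remove the marker with Cre, cross Cre out while keeping the background matched, and verify by PCR that only the marker was lost. Parental, marked and excised chromosomes then get the planned crosses and sequencing. The excised lines decide the matter. We start cages if they clearly weaken drive, and shelve this construct if their piRNAs rise without effect.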